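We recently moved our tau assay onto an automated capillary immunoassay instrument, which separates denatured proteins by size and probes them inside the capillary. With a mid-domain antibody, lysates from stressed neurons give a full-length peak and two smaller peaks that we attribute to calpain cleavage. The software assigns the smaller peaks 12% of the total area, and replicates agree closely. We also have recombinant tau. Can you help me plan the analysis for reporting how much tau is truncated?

Treat that 12% as a share of signal for now. Your instrument eliminates membrane transfer, but it still relies on an antibody, and forms containing the same epitope may produce quite different areas per molecule. Whether yours do needs testing.

Begin by generating reference mixtures from recombinant tau across tenfold calpain doses. Split each between the instrument and a Coomassie gel, which supplies the essential independent measurement. Assign fragments by mass spectrometry, since tau migrates anomalously, and use the dose pattern to match bands to peaks.

Working at linear dilutions and adjusting to equivalent loads, calculate r = peak area × sequence-calculated mass / stain intensity for each form. These factors are approximate because staining depends on composition. Add reference mixture to denatured neuron lysate to see whether they persist and where each peak disappears.

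Now divide each experimental area by its own r, and express it as a percentage of the corrected sum. Make sure this recovers the stained composition of another digest. Until then, compare each peak only with itself across treatments.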